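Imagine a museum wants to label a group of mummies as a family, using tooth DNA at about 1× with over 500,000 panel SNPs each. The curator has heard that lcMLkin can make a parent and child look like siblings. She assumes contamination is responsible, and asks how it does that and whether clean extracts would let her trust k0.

The misplacement does happen, even while other pairs cluster properly. Her explanation, though, is a guess. Slight contamination might do it, but so might genotype errors resembling unshared DNA, so clean extracts guarantee nothing.

Have her impute each mummy with GLIMPSE and tally ancIBD segments beyond 12 cM. Parent and child share essentially whole autosomes; siblings share about three quarters, in more pieces. For close calls, she plots mismatches in 1 Mb windows, where siblings vary more. The label says "siblings" if those patterns and other relatives agree, and "first-degree relatives" if she still cannot tell.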